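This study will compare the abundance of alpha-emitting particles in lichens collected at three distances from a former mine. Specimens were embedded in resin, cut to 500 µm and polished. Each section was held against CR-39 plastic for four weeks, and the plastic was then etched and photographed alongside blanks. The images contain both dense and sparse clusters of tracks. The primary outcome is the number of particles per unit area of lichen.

Count the track clusters by the standard procedure, including sparse clusters that meet the detection criterion. Section thickness would call for additional screening if the images came from a high-voltage gas detector. In that instrument, air pockets in sections above roughly 100 µm can create weak false spots, recognized by count rates that increase for hours before settling. CR-39 records physical damage along alpha paths without any applied field, so a pocket has no means of producing discharge signals here.

We will estimate background track density from the blanks and from lichen areas without clusters. Before sampling locations are revealed to the analyst, we will fix the minimum number of tracks within a set radius that defines a cluster. The same rule will apply to every image, and scratches will be rejected by their shape as usual.

Each count will be divided by the exposed lichen area. Distances will be compared with individual specimens as replicates. Results will be described as detectable near-surface particles, because alphas from deeper grains never reach the plastic.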